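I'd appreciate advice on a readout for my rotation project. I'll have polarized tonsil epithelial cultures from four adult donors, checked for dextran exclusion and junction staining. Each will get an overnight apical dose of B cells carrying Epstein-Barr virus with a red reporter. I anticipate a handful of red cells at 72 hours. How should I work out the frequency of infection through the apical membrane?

First establish where each red cell sits. In these cultures, positives can lie above a sealed monolayer, and bulk counts wrongly include them in it. Label nuclei, ZO-1 and CD45, disregard B cells, and inspect orthogonal confocal sections. Calculate your frequency among cells sharing the junctional belt, recording those above it separately.

The upper cells may have been there all along, but airway epithelia expel rhinovirus-infected cells, so also collect unexposed inserts, earlier samples and apical washes. If red cells appear within the sheet first and above it or in washes later, count them toward entry.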